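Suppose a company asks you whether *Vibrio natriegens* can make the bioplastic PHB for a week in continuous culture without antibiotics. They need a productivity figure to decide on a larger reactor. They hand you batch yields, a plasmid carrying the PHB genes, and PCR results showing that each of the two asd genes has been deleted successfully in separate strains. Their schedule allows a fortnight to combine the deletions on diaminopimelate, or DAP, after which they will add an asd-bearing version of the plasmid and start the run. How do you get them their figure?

Install the asd-bearing production plasmid first, and remove the last chromosomal copy afterwards. That order is likely to decide whether you have any strain to put in the reactor.

Why? The company's schedule requires cells to live for a while on DAP from the medium. *E. coli* can do that, but *V. natriegens* apparently cannot, and without DAP it cannot build its wall. Those two single mutants offer no reassurance, because each retains the other enzyme. Nor should you expect extra nutrients or a different editing tool to save the schedule.

So begin by accounting for the isozymes. There are two, and if we start from the strain lacking asd1, the critical deletion is asd2. Place asd1, which is sufficient for growth, behind a constitutive promoter on the PHB plasmid. Give that plasmid an origin and a temporary marker that can coexist with the editing plasmid. Make sure it contains neither the guide target nor the deletion's homology arms, and transform it in.

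Now delete asd2 on normal salt-supplemented medium, selecting for both plasmids. On the same day, try the edit in an empty-vector strain on DAP. If only the complemented cells give deletions, your editing works and the feeding is the likely failure.

How do you recognize your mutant? It will grow without DAP, so replica plating tells you nothing. Amplify from outside the arms, sequence, and establish that both chromosomal copies are gone. Then cure the editing plasmid, stop the antibiotics, and follow plasmid retention and PHB output through a week's worth of generations. That gives the company its figure.

Be candid with them about the evidence. Poor import is a suspected explanation for construction failures in a single background, and complementing first is borrowed from general work on essential genes. Your parallel edit checks the reasoning in their strain.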